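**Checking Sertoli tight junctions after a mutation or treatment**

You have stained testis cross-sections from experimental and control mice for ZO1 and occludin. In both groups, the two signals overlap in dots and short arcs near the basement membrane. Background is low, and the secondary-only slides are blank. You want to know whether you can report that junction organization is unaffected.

Reporting "unaffected" now could pass off a severely fragmented network as normal. The junctions form a mesh parallel to the tubule wall, and sections cut it edge-on, giving dots and arcs whether it is whole or broken. Your slides show only that the proteins remain basal. To judge even gross organization, view whole-mount tubules from the surface, processing controls alongside.

1. Remove the tunica albuginea from a fresh testis and tease the tubules apart in PBS.
2. Remove interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, then wash.
3. Fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂, then wash.
4. Permeabilize for 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20, then wash.
5. Block for 1–2 hours in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. Stain overnight at 4°C for ZO1, ideally with WT1 for Sertoli nuclei. Validate other antibodies on control tubules first. Wash, apply secondaries for 1–2 hours, wash and mount.
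7. Collect confocal stacks through the junctional layer and make maximum-intensity projections. Leave out the far wall, whose signal could fill gaps.
8. Look for continuous cell borders versus disconnected fragments. Sample several regions per mouse, because junctions remodel with stage.

If controls also look broken, suspect handling or staining damage. You can score the fraction of Sertoli cells with unbroken outlines per mouse, although that score is unvalidated.

Section the other testis for claudin-11, claudin-3 and JAM1, since the last two can shift while ZO1 stays basal. Membrane contacts require electron microscopy, and sealing requires interstitial sulfo-NHS-LC-biotin injection in separate testes.

The evidence is thin on how often sections mislead and whether whole mounts catch mild defects, so compare both views in your own animals. Record germ cell loss, which may also change the pattern.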